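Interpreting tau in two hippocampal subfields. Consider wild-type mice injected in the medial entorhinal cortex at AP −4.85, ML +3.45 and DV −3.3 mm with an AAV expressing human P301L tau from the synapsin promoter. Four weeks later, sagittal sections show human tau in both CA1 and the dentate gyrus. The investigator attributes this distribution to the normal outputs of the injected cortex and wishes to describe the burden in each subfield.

This interpretation is sound. Synapsin is a pan-neuronal promoter, so it drives expression in both the Wfs1-positive neurons that project to CA1 and the reelin-positive neurons that project to the dentate. Both pathways are labeled even at a dorsal site.

A different concern arises when an experiment relies on Wfs1-Cre to isolate the CA1 pathway. At these AP and ML coordinates, that driver gives CA1-selective spread at DV −3.3, but dentate spread with weaker CA1 labeling at −3.7. The present design selects neither pathway. Dentate tau therefore gives no reason to suspect that the needle went too deep, and a pilot at two depths is not needed to explain it.

Proceed with routine quantification. Confirm the entorhinal injection site and sample serial sections through both subfields. Count somata with at least twice the human tau signal of negative neurons in the same image, divide by subfield area, and report both densities for each animal. Before describing somatic tau as transferred, check for local transgene RNA by in situ hybridization.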